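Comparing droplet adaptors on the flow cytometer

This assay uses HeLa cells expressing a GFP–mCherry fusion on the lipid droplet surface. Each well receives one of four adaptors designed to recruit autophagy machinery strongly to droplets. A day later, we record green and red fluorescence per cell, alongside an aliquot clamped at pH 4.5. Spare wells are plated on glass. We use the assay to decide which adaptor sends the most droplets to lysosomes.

The natural first move is to draw a gate around the clamped cells and rank adaptors by the percentage inside it. However, lysosomes filled with lipid can become less acidic, leaving GFP partly fluorescent. The strongest adaptor could then look mediocre. Quenching in clamp buffer shows only that the reporter responds when acid is supplied.

1. Run a matched baseline. Use an equally expressed adaptor unable to bind LC3, since the targeting domain may alter fat storage.
2. Keep the full red/green histograms, because a gate hides modest shifts.
3. Image the spare wells for every adaptor. This is the essential step. Add tagged LAMP1 and a neutral lipid stain in channels distinct from the reporter, and count droplets surrounded by LAMP1 in three dimensions. Do not require LysoTracker, which also fades as pH rises.
4. Segment droplets on summed red and green, so that selection does not favor either state. Subtract background and apply one red/green cutoff, the 99th percentile of droplets in neutralized cells.
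5. Find the positive fraction of enclosed droplets (s), free droplets (b) and all droplets (p) for each adaptor, because sensitivity may differ. Calculate residence as (p − b)/(s − b), or use enclosure directly when s nears b. Take all three from images, since cytometer percentages describe whole cells.
6. Read enclosed droplets against clamps spanning pH 4.5–7.5 to estimate their actual acidity. Avoid brightness corrections that assume pH 4.5.
7. Test for exocytosis, which hides earlier deliveries. Stain unpermeabilized cells for LAMP1, and assay cellular and released triglyceride after about six hours without serum. TRPML1 or SYT7 knockout should remove induced secretion.

Support for these precautions comes largely from synthetic tethers and uncalibrated dyes. If your images show high s throughout and export is negligible, ordinary gating can rank the adaptors.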